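Dear student,

To measure how fast cells break down the lipid sulfatide, biochemists feed them a fluorescent version and look for its products. Those products largely leave the cells, so anyone who extracts the cells and pours away the medium underestimates turnover. More generally, what you want to measure can move during an incubation, out of the part you intend to collect. Now consider your plan.

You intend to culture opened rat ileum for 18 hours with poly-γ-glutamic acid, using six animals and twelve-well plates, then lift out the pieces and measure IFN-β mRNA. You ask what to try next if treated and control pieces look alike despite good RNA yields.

Your pieces correspond to those cells, and your medium is likewise headed for the waste. Mouse ileum sheds villi overnight, and these can carry all the detectable response to this agonist. I suspect that rat does too, which would make your induction read low, but that needs checking.

Since whole fragments escape here, you need the medium's sediment. Before changing dose or timing, repeat the culture and spin the medium with cold PBS rinses of tissue and well, initially at 500 × g for five minutes at 4 °C. Inspect a little pellet for villi and lyse the rest as its own sample. If I am right, it should show induction that the wall lacks. Pair pieces within each rat by the presence of Peyer's patches, since in mice the villi from patch-bearing pieces can respond more strongly.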